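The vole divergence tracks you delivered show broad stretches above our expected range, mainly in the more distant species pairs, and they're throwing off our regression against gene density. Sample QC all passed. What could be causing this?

My best bet is real regional variation in substitution rate. Rodent genomes vary in rate over megabases, and the differences accumulate with time, so fast regions stand out most in distant pairs. An expected range based on the genome average and sampling noise will be too narrow for those pairs. Sample QC doesn't test local alignment quality, though, so that still needs checking.

The quickest test is to divide each track by its own autosomal median and overlay them, alongside depth, aligned fraction, repeats and GC. If the same stretches are raised by a similar proportion in pairs that share no branches, with normal depth and alignment, they are very likely real and should stay in. High GC or a position near chromosome ends suggests CpG mutation or biased gene conversion, which you can check by recounting with only A/T and G/C swaps.

The next candidate is misalignment of repeats or paralogues, which worsens with distance from the reference. Look for abnormal depth, excess heterozygosity or few callable sites. Recompute from one-to-one, repeat-masked alignments at sites callable in every species, dropping sites below half or above twice the median depth. An artefact should shrink markedly.

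Less likely is something specific to one lineage, such as a rearrangement, which is plausible given how quickly vole karyotypes change. Suspect this if the stretches have sharp edges or appear only in pairs sharing one species, then check synteny and analyse them separately. Ordinary ancestral polymorphism fits poorly, because it matters most in close pairs.

For the regression, use log divergence, add GC, repeat content and recombination if available, and treat the X separately. Get intervals by bootstrapping blocks longer than the stretches, or whole chromosomes, and report the gene density slope with and without them. If they still dominate, include divergence at ancestral repeats from an independent pair as a covariate for the local neutral rate.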